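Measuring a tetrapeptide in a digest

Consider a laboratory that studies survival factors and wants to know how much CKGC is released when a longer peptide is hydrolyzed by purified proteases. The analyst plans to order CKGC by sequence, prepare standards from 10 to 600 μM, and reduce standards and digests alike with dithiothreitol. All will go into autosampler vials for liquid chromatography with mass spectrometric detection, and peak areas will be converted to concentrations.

A chromatographic peak arises when a compound leaves the column at its characteristic time and reaches the detector. Retention, mass and response all depend on the exact molecule, so a calibration standard should be chemically identical to the analyte.

An order stating only a sequence normally yields a peptide with free ends. This matters when CKGC is intended to rescue cells. The form that protects a human T-cell line from Fas-induced apoptosis is acetylated at one end, amidated at the other and pretreated with dithiothreitol, while severe cell damage has been reported for the uncapped form. Culture work therefore calls for specifying the caps, checking the certificate, and trying any uncapped stock alone for toxicity.

Here the standard goes from a vial to a column and never reaches a cell. Moreover, hydrolysis leaves free ends, so the supplier's default is the very molecule being measured. A capped standard would have a different mass and would probably elute at a different time. The analyst should place the ordinary order and build the calibration curve from it.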